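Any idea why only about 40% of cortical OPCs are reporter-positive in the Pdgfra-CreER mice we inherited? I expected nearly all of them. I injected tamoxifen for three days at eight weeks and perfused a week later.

My best bet is that 40% is normal for your particular driver and reporter. The Richardson lab's Pdgfra-CreERT2 was originally reported to label about half of adult OPCs with Rosa26-YFP, whereas the Bergles lab's Pdgfra-CreER often reaches 80 to 90% or more. Check which you inherited, then consider these causes:

- Three doses may be too few. Try 75 to 100 mg/kg intraperitoneally for five days, using fresh tamoxifen fully dissolved at 20 mg/ml in corn oil. The Richardson line is often gavaged at 300 mg/kg for four days, if your protocol allows it.
- The reporter may recombine reluctantly. Ai9 and Ai14 are much more sensitive than Rosa26-YFP.
- You may be missing dim cells. Native YFP is weak after fixation, so use an anti-GFP antibody.

The quickest check is to restain spare sections for the reporter and PDGFRα. Count against PDGFRα, since Olig2 and Sox10 include older, unlabeled oligodendrocytes. If you still get 40%, compare your regimen with the stronger one in three mice each. Your one-week wait is fine.

If labeling plateaus, it is still adequate for fate mapping, but I'd switch to the Bergles line for a near-complete knockout. Measure any deletion directly, because a floxed gene can recombine less readily than the reporter.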